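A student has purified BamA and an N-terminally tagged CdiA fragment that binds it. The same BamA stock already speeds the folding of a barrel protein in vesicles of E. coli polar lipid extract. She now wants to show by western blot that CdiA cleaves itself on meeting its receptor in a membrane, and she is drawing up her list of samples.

**Should she reuse her extract vesicles?**

No, she should reconstitute BamA in DMPC (14:0 PC). Her folding assay tests BamA as a catalyst, whereas CdiA seems to use it as a docking site and enter the bilayer by itself. Extract yields no detectable cleavage. The lipids known to work are saturated PCs with 10 to 14 carbons per chain, and the yield rises towards 14.

**Won't such a thin membrane let CdiA react without a receptor?**

It will, but only modestly. She should incubate 1 µM CdiA with about 2.5 µM reconstituted BamA for four hours at a steady 25 °C, run empty DMPC liposomes in parallel, and compute cleaved/(cleaved + uncleaved). Roughly one molecule in ten should cleave without BamA, and seven or more with it. A restrictive lipid can remove the signal along with the background.

**Is DMPC right for every CdiA?**

That is unknown, because the evidence covers one BamA-binding fragment. For another pair she should begin with DMPC, then vary headgroup and chain length, each with and without receptor.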